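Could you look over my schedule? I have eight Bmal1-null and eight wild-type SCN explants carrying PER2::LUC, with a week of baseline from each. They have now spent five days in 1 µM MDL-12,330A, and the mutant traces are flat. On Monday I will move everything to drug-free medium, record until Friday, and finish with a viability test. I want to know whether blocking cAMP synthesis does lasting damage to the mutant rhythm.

Most people would change the medium once and score recovery, as you propose. Your wild types should restart promptly, but Bmal1-null explants usually stay arrhythmic until a second change. On Friday you could mistake that delay for lasting damage.

On Monday, lift each insert into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal it and record at 36 °C for three to seven days. Then repeat the transfer and record for at least another week. Leave the viability test until the end.

Give wild types and vehicle controls identical changes. Move a few mutants into fresh drug each time to see whether handling alone restarts them.

Subtract drift and look for repeated peaks, ignoring a lone peak after transfer. Compare intervals with each explant's baseline, since mutant cycles are irregular and average roughly 18 hours.

The evidence for this pattern is limited and the best spacing is unknown, so report the fraction recovering after each change separately.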